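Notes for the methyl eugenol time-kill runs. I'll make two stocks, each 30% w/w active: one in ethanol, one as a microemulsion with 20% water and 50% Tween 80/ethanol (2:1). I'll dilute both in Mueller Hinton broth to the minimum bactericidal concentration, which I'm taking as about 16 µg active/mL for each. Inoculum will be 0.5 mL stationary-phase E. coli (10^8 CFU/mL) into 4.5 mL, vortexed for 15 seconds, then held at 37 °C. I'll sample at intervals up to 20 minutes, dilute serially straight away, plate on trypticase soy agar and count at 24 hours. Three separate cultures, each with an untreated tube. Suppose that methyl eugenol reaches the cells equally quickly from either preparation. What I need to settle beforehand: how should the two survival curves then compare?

I'm picturing a stationary-phase cell dropped into warm broth at about 10^7 CFU/mL. It starts taking up nutrients, but over 20 minutes it is mostly still in lag and retains much of its stress tolerance, equally in both tubes. Methyl eugenol enters its membranes, and sampling then dilutes the compound away, so continued killing on the plate should be slight.

Could the carrier be what hurts it? At 16 µg/mL active, I have about 53 µg/mL of either stock. The ethanol version brings roughly 37 µg/mL ethanol, or 0.004%, and the microemulsion brings about 18 µg/mL Tween 80 and 9 µg/mL ethanol. Rapid killing by ethanol needs thousands of times more, and E. coli tolerates Tween at hundreds of times this level. Neither should contribute.

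Would the cell meet a different dose? After nearly 20,000-fold dilution, the methyl eugenol is below its water solubility and the Tween is around its critical micelle concentration, leaving very little micellar material to hold it back. The cell sees essentially the same dissolved compound either way, arriving equally fast by assumption.

I'm less sure how much that dose hurts. An MBC normally reflects overnight exposure, and 16 µg/mL, about 90 µM, is low for a membrane-disrupting oil constituent. The inoculum also lowers it to 14.4 µg/mL unless I allow for that. Killing within 20 minutes could therefore be slight, so I'd confirm the MBC and include a later sample, but this affects both preparations alike.

I expect the two survival curves to overlap within counting error, with the same slope and any initial shoulder, while the untreated counts stay about level. With equal dose and equal delivery, the microemulsion should have no advantage.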